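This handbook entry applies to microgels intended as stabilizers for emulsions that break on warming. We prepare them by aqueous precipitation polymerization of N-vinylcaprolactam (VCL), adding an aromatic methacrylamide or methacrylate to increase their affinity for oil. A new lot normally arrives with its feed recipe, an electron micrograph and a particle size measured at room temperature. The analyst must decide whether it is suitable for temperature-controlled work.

Approve a lot only after establishing that it contains VCL. A fast comonomer with hydrophobic groups beside the backbone may form particles without ever acquiring a VCL shell. With short-spacer pyrazole methacrylamides, a 15 mol% batch feed can produce essentially pure comonomer spheres that look perfect and ignore temperature. Other comonomers need testing, and 15 mol% is not a general threshold.

1. Dialyze, dry and weigh a sample. Residual water would otherwise be counted as VCL, which is calculated by difference.
2. Record proton NMR in deuterated chloroform with a weighed internal standard. Benzyl benzoate is suitable only if both it and the comonomer retain a separate signal, since overlap distorts the integrals.
3. Calculate comonomer moles from n = n_standard × (I/H)/(I_standard/H_standard). Dividing each integral I by its proton count H makes the signals comparable.
4. Obtain VCL moles from v = (m − nM)/139.2, using sample mass m in grams and comonomer molar mass M, and neglecting crosslinker. Log n/(n + v) beside the feed fraction to expose enrichment.
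5. Measure hydrodynamic size at 20 and 50 °C before spending time on a ramp. Reject lots with constant size and missing poly(VCL) signals, because VCL has been excluded. If size and polydispersity rise, suspect aggregation, which can conceal collapse.
6. Confirm collapse by turbidity and by fading poly(VCL) signals in heavy water. Cool the sample again to establish reversibility.
7. Redesign enriched lots around a longer spacer, since long-spacer methacrylates track their feed in the pyrazole family. If the monomer must stay, use less or add it about three minutes after initiation so that VCL and crosslinker react first. Some enrichment will probably remain, so tune the delay by NMR.
8. Take fresh micrographs whenever the addition mode changes, because delayed addition can alter particle shape.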